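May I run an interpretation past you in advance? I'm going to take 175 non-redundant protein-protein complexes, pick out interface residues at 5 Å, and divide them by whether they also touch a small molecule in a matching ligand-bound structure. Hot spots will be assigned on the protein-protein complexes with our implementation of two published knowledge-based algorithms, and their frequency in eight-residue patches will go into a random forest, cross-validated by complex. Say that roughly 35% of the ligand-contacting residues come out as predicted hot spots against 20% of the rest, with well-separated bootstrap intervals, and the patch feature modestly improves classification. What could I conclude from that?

Your hot spot calls respond to structure, since knowledge-based algorithms typically score burial, packing and residue contacts. I would first ask whether your implementation does that less accurately than the published tools. It might, but errors unrelated to ligand contact would generally dilute the contrast and weaken the feature. To manufacture a gap of fifteen percentage points, they would have to favour ligand-contacting residues, and you assign hot spots on the protein-protein complexes without using the ligand. Comparing your calls with the published tools on a few structures is enough of a check.

The more substantial question is what you would see if binding energy played no separate part. A 5 Å interface includes exposed rim residues that rarely qualify as hot spots, while small molecules favour pockets and hydrophobic surfaces that are often buried by the partner. That could account for a good share of the enrichment. It wouldn't make the association false or the feature useless, because those properties are also part of what makes real hot spots. It does limit any claim that you have measured an independent energetic effect, which would need a comparison matched for burial and residue type, ideally with alanine-scanning data.

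Overlapping patches could also flatter the classifier by appearing in both training and test sets, but cross-validating by complex in a non-redundant collection deals with that.

You could therefore conclude that interface residues contacted by small molecules are about 1.75 times as likely to be predicted hot spots, and that local hot spot frequency adds modest predictive information to the other features in your model. It is a useful but partial guide, since 65% of ligand-contacting residues are not predicted hot spots. Keep the word "predicted" in the claim, and apply it to interfaces like yours, for which ligand-bound structures exist.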